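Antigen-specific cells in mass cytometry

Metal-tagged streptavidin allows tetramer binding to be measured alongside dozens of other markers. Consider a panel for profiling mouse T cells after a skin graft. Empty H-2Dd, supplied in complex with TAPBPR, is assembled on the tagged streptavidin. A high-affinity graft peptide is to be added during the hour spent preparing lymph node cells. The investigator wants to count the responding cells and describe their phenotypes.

The single hour allotted to chaperoned H-2Dd is the weak point. Peptide loads slowly whatever the detection label, and TAPBPR that has not been displaced cannot be filtered away. Expect half-maximal staining to require two to three times more reagent, but titrate to check, as this estimate derives from one peptide.

Begin the previous day instead. Supply ten molar equivalents of peptide per MHC monomer, hold overnight at 4 °C, then block with biotin and wash. Use the tetramer once an SDS gel, run with a peptide-free control, shows no TAPBPR at 45–50 kDa.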